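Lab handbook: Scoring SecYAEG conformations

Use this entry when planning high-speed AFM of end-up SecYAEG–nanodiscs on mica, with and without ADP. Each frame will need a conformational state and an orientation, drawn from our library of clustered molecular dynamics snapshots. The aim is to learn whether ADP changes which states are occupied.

1. Train a joint classifier and denoiser on clean library renderings paired with copies whose lines are individually shifted, tilted and rotated. In simulations of this complex, such motion costs best-correlation fitting over half its exact-state accuracy, while this training largely prevents misassignment.
2. Make the training caps cover your frames' distortion, because accuracy drops sharply far outside them.
3. Subtract stage height, center and crop, so that inputs resemble the training images.
4. Record the network's state, then fit that cluster center to the denoised image in 5° steps to estimate orientation.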